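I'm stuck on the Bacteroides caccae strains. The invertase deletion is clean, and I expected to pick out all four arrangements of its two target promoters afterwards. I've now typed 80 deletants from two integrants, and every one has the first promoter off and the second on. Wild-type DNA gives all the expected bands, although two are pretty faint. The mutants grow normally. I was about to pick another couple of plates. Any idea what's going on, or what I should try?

Most likely the deletion worked and froze the arrangement your integrants already had. The faint wild-type bands suggest that the other orientations are rare, so I'd skip the extra plates.

Put the invertase back into one deletant on a replicating shuttle plasmid, since it must be lost later. Anhydrotetracycline control and counterselection are optional. Plasmid expression can even out the bias, though that isn't guaranteed, so grow under selection (inducing if needed) until orientation PCR shows both orientations of each promoter well represented. Then passage without antibiotic to relock the switches, and type sensitive colonies. About 30 should catch an arrangement present at 10%. Restreak and retype the keepers and confirm the plasmid is gone, repeating from a new arrangement if one is missing.

Alternatively, screen more integrants for ones enriched in the rare orientations before resolving them. If an arrangement stays elusive or the plasmid won't cure, build it by allelic exchange in the deletant.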